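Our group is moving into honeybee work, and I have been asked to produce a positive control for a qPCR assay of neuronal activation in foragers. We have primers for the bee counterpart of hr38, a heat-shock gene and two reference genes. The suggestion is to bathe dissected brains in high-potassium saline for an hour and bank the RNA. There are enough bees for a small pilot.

I should settle the incubation time before banking anything. In dissected Drosophila brains, an hour suits optogenetic or thermogenetic firing, but KCl induces genes more slowly. At that point hr38 has only doubled or so and stress genes dominate, which is why about 90 minutes is the better harvest. A similar lag in bees would leave my positive control barely one PCR cycle from baseline.

The fly timing rests on little evidence and may not transfer, so I will treat 90 minutes as the middle of a pilot covering 60, 90 and 120. I will start with 85–90 mM KCl in bee saline, removing as much NaCl as I add KCl, mole for mole. Each time gets its own normal-saline control, and freshly dissected brains will show what incubation itself changes. Exposure will be continuous, with immediate lysis.

For the banked batch, I will use the earliest time when the activity marker stands well clear of replicate scatter and is not overshadowed by the heat-shock response. A faint signal at one hour would not prove that depolarization failed.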